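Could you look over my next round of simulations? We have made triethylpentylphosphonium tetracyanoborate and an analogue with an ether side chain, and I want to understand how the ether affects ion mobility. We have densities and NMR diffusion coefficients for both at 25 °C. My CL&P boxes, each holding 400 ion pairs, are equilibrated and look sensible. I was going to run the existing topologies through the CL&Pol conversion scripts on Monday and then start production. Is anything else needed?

Yes, replace the anion charges before you convert. Yours probably come from a CHELPG potential fit. With Drude particles present, those charges can make tetracyanoborate cluster, leaving both ions about four to seven times too sluggish. Sensible CL&P boxes cannot rule this out. Even the ether trend can come out right while the absolute values are badly wrong.

Start by loading the optimized anion's wavefunction into Multiwfn and requesting atomic dipole moment corrected Hirshfeld (ADCH) charges. Take the corrected values, since the uncorrected Hirshfeld ones may also be printed. Average the four carbons and the four nitrogens, then fix any rounding so that q_B + 4q_C + 4q_N = −1. Do not reduce the net charge.

Put those numbers into both topologies, and only then run the conversion. Each core and its Drude should add up to that atom's ADCH charge.

Next, restrict Lennard-Jones well-depth scaling to cation–anion pairs. Open the generated pair file and confirm that cation–cation and anion–anion depths are unchanged. If they get scaled as well, expect a low density and diffusion some ten to twenty times too fast.

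Run a pilot for each salt. Overlay its anion–anion radial distribution function on the CL&P curve, watching for increased close contact, and compare density and both diffusion coefficients with your data. If a pilot is clustered and slow, check which charges reached the input and rerun with only the anion charges changed. If it is underdense and fast, return to the pair file first.

Nobody has established why the fitted charges fail. The exterior potential may say too little about the inner atoms, and ADCH avoids that fit by dividing up the electron density. Your salts and temperature lie close to the small range where this fix is supported, but let the pilots decide when production starts.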